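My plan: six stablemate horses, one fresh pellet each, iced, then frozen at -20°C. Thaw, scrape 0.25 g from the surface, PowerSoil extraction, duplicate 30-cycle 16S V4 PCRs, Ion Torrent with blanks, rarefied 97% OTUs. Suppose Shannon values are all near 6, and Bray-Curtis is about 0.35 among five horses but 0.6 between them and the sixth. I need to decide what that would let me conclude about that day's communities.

The step worth sizing up is the surface scrape, since a pellet's outside meets mucus, air and bedding. Your 0.25 g should hold very roughly a billion to ten billion bacteria from digesta mixed in the hindgut for a day or more, which swamps trace contamination. Patchiness may shift some taxa, but Bray-Curtis of 0.6 means that 60% of reads would need reassigning to make two profiles match. Your other five were scraped identically, and their 0.35 already includes patchiness, PCR noise, read sampling and real differences between horses. Scraping is unlikely to supply the extra 0.25.

Growth after defecation is the other candidate, but a substantial bloom needs hours of warmth, whereas icing cools a pellet in roughly tens of minutes. A bloom that large should also lower Shannon diversity, which you don't see.

You could conclude that all six had similarly diverse faecal bacterial communities that day, with five broadly alike and the sixth distinct in composition. Those findings are compatible, because Shannon ignores which taxa are present. Some of the 0.35 is measurement noise, and one sampling cannot tell you why the sixth differs or whether that persists, but your plan supports the snapshot.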